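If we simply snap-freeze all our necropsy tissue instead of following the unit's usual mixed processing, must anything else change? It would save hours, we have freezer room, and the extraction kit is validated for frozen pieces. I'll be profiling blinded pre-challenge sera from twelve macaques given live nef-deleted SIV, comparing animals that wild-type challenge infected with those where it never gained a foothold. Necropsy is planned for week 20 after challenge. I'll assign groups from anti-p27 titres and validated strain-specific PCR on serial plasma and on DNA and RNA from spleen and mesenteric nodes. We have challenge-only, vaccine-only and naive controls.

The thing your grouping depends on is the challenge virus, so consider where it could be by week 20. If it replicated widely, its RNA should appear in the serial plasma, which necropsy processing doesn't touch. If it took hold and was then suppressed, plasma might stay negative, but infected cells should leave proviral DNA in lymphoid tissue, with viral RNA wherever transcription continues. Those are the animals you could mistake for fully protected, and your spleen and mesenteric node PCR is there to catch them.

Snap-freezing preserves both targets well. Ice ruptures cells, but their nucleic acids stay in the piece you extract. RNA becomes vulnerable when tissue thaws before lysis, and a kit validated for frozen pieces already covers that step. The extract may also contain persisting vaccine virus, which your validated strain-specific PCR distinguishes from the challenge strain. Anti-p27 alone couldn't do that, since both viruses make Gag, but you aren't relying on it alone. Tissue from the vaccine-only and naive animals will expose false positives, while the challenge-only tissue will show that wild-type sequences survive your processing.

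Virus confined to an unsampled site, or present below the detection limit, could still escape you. The same goes for virus that replicated briefly and was eliminated, perhaps without ever raising anti-p27. You might have no such animals, but any you do have would land in the very group that is supposed never to have been infected. More PCR cannot find genomes that are gone, so ask what else the virus could have left behind.

Your vaccine has a deletion in nef, which makes the missing stretch of that protein a marker of the challenge strain. Infected cells making it could prime T cells, and those can persist and circulate well beyond the original site. A response in a PCR-negative animal would therefore suggest that the challenge did gain a foothold. You can only measure that response if the cells survive processing.

So one thing must change: set aside part of each mesenteric node for viable cryopreservation before you snap-freeze the rest. Test those cells against Nef peptides, excluding any fragment the vaccine retains, with your vaccine-only animals defining background. Keep reproducible responders out of the never-infected group, and report those without viraemia separately as probably having controlled or cleared infection.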